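A bacterial mutant that indole no longer shields from an antibiotic seems to have lost an essential defence. That reading can be wrong. Mutations can move the protective indole concentration up or down, possibly by changing how stress and defence balance, so the wild type's dose simply misses it.

More generally, conditions tuned for a familiar strain can make an unfamiliar one look incapable.

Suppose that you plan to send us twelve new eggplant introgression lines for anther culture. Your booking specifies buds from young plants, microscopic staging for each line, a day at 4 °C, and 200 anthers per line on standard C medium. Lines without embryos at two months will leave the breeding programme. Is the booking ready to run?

Your lines resemble the mutants, and C medium is the dose chosen for somebody else. Any line that it suits poorly will be undervalued and, under your rule, thrown away. Here, though, the known alternative is a whole different recipe, so adjusting one concentration is no substitute.

Please add a pilot first. Correctly staged anthers of some genotypes produce only callus on C medium's 2,4-D and kinetin, yet produce direct embryos within a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. The cause is unknown, and the evidence comes from one family. Book three replicates of 15 anthers per line on each medium, request separate embryo and callus counts, and hold the large run and any culling until you have them.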